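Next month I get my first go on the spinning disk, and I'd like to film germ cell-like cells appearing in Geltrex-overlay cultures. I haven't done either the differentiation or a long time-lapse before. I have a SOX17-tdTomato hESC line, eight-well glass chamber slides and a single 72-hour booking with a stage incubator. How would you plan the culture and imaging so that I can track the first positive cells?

I'd film from about 12 to 84 hours after adding the overlay, since the first positive cells should appear around days one to two. Rehearse once in the same slides beforehand, taking snapshots twice daily to check attachment and timing.

For induction with BMP4, seed about 60,000 cells/cm² on Geltrex-coated glass with 10 µM Y-27632, including some wells at half that density. Next day, switch to Advanced RPMI with B27, 10 ng/ml BMP4 and 2% Geltrex, mixed cold. Feed daily, and after two days drop the Geltrex and add SCF, EGF and LIF (50, 50 and 10 ng/ml). Keep one well without BMP4 for background and one unimaged to reveal phototoxicity.

If your protocol has no BMP4, a next-day overlay gives epiblast-like or amniotic cysts without germ cell-like cells. Instead, seed 30,000 cells/cm² and overlay about two hours later with 4% Geltrex in mTeSR, keeping Y-27632 until 24 hours after seeding. Renew the overlay daily, and use 500 nM LDN193189 for your background well.

Use a 20× dry objective with hardware autofocus and three or four fields per well. Capture tdTomato and brightfield every 10 to 15 minutes, covering about 60 µm in 3 µm steps because the cultures thicken. Keep laser power low, setting exposure on a spare culture started two days earlier.

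Evaporation and drift are the main risks, so fill spare wells with PBS, humidify the 5% CO2 supply and let the slide settle at 37 °C for an hour. Feed on the stage between frames.

Finally, fix and stain for TFAP2C and OCT4, since SOX17 also marks endoderm. Relocate your fields and track the confirmed cells backwards, which is much easier than spotting their faint beginnings.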